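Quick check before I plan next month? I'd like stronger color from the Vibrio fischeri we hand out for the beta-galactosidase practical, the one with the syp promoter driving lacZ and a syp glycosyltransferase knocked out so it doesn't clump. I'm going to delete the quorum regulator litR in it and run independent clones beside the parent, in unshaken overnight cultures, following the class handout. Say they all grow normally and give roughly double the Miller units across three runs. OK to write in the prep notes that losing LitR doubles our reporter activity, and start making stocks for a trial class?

What is being claimed? Only that this strain gives twice the reporter activity without LitR, under the class protocol. So I need to ask whether anything could fake that result or stop it carrying over to the class.

What do the cells do overnight without shaking? They use up oxygen, accumulate quorum signals and can build a film. Could clumping distort the density reading behind the Miller units? That would be my main worry with more syp expression. But the glycosyltransferase knockout blocks normal production of that polysaccharide, and deleting a regulator won't restore the missing enzyme. Normal growth also argues against a misleading denominator.

Could the mutant change its own medium differently? It might. LitR promotes luminescence, and luciferase consumes oxygen, so the two strains may not experience identical conditions. That would matter for a claim that LitR directly represses the promoter. The prep note makes no such claim. More enzyme by an indirect route still gives more colour, and ONPG cleavage needs no oxygen.

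Could the difference depend on culture age or density? Quite possibly, since this is a quorum regulator. But the test follows the same handout as the class, with the same unshaken overnight growth. The students will be working under the conditions that were measured.

What about a stray mutation or a lucky day? Independent clones make the first unlikely. Three runs beside the parent make the second unlikely.

None of these concerns survives for this purpose. If the results come out as described, I am confident the note is fair. Write that deleting litR roughly doubles reporter activity in this strain in unshaken overnight cultures following the handout, and start making the stocks for your trial class.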